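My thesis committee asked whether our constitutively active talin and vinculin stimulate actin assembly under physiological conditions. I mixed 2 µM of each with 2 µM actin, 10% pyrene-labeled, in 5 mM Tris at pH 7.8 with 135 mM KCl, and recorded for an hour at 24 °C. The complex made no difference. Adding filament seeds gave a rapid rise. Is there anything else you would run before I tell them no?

What stands out is that only your salt resembles a mammalian cell. At 24 °C and pH 7.8, charge screening can abolish nucleation by a perfectly good complex, because assembly lacks the boost from warmth and neutral pH. Your seeds vouch only for the actin.

Prepare MOPS at pH 7.0, adjusted at 37 °C, with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Confirm 37 °C in the cuvette, and reduce the actin if its lag becomes too brief. Run actin alone, each protein and the pair, titrating vinculin. Report maximum slopes as multiples of the actin-only slope.

Test the same stocks at 25 mM KCl, pH 7.8 and 20 °C, where active complex should work. Two negatives would implicate protein quality or residual autoinhibition.

If the warm reaction responds, work upward toward 150 mM KCl, since the salt limit is unknown. Count filaments by TIRF and repeat with profilin, expecting much less nucleation, before telling the committee it matters in cells.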